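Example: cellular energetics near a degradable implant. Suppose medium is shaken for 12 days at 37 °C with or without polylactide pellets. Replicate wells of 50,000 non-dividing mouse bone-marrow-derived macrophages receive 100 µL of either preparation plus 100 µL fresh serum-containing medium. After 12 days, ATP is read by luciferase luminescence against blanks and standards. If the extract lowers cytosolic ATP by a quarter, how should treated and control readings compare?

Luciferase light output is proportional to ATP within the standard range, and a lysis assay reports the total in each well. Most macrophage ATP is cytosolic, so a fall of a quarter in that pool should carry through almost fully, provided the wells hold similar amounts of cells.

Twelve days is long enough to wonder about that condition. Treated wells with a quarter fewer cells would give the same reading with no change in ATP per cell, and about a third more cells would hide the real fall. However, these macrophages are non-dividing and seeded equally, which removes the main way that numbers drift apart. Differential survival remains possible, but the extract is diluted by half with fresh serum-containing medium, and the control medium has been aged identically. Some attrition in both groups would lower both readings without changing their ratio. Nothing given points to selective death on the scale required, and a nuclear count or DNA measurement in parallel wells would document this.

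The other candidate is lactic acid released from the pellets, since acidification can dim luciferase. It would have to overcome the buffering of both the medium and the assay reagent. Polylactide pellets hydrolyse slowly at 37 °C, so 12 days should release little acid relative to that capacity. Appreciable interference is unlikely, and spiking the same ATP standard into each medium would confirm equal recovery.

The treated wells should therefore read about 75% of the controls after blank subtraction and conversion against the standards. Unchanged ATP in organelles could leave the figure slightly higher, but the expected result is a drop of roughly a quarter, reflecting less ATP per cell.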